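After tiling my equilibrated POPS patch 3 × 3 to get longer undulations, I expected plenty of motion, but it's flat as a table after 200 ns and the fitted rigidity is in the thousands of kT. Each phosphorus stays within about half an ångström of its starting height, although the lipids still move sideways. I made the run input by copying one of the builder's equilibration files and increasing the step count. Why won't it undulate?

You've almost certainly carried over the builder's position restraints. CHARMM-GUI's equilibration files restrain phosphorus along z only, so lipids diffuse sideways but can't undulate, and your fitted rigidity reflects those springs.

Assuming GROMACS, look in the mdp file for a define line containing -DPOSRES and POSRES_FC_LIPID. A nonzero Position Rest. energy in the log confirms it. Make a new run input from the builder's production file, which also drops the dihedral restraints and equilibration coupling settings. For an atomistic model, use a 2 fs step and semi-isotropic C-rescale or Parrinello-Rahman coupling, with 1 bar and a compressibility of 4.5e-5 per bar in both directions.

You can start from your current coordinates, but generate fresh velocities to help the nine tiles lose any remaining correlation. Run a nanosecond first: the restraint energy should be gone, and phosphorus heights should wander by a couple of ångströms. If the term persists, look for a position_restraints block outside its ifdef in the topology.

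Exclude the restrained 200 ns from your analysis, and allow roughly another 50 to 100 ns for the area and longest undulations to settle. Then collect at least several hundred nanoseconds, checking that both halves give similar rigidities. You should get a few tens of kT.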